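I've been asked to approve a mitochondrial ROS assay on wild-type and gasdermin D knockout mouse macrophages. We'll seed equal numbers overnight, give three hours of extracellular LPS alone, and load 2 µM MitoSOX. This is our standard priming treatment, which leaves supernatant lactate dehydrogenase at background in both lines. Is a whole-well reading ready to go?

These lines differ in a death pathway, which makes me pause. If dying cells stop signalling, the more vulnerable population gets underreported. I remember that cells killed by a fluorescent reporter virus can go dark and pass for uninfected.

The equivalent here would be wild-type cells bursting and taking their ROS signal with them. With a pyroptotic trigger, I'd want wells with and without 5 mM glycine, to stop rupture while preserving pore activity, and proof that it equalised enzyme release.

But that bias requires cells to burst during the experiment. We are only priming, and background lactate dehydrogenase means negligible lysis in either line. Both populations will be there to contribute, leaving glycine nothing to rescue. I'll approve the ordinary assay, with blanks subtracted and each genotype normalised to its untreated wells.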